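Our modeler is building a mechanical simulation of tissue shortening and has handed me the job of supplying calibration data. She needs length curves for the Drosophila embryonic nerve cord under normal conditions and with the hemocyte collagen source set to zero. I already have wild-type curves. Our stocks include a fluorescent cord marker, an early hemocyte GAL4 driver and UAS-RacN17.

Most people would cross the driver to RacN17 and call the hemocyte-free cord the zero-source condition. But that cross concentrates the source in the head, where stranded cells go on releasing collagen IV. The gut herniates, the cord distorts, and shortening fails more severely than it does without hemocytes. Her fit would give the cells too much credit.

A zero source calls for removing them, so I will order UAS-hid. Killing needs its own validation, which means whole-embryo hemocyte stains at stages 13–14 and later, ideally with a check for anterior collagen buildup. If cells survive, I will strengthen expression or label the data as partial depletion, which probably understates their contribution.

I will give her age-matched curves covering the fast and slow phases, with damaged embryos counted and kept separate. The calibration target is 1 − S(depleted)/S(control), where S is length lost divided by starting length.

She should also know that killing removes more than collagen. Since the trapping effect rests on limited evidence, I will film both crosses to check it.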